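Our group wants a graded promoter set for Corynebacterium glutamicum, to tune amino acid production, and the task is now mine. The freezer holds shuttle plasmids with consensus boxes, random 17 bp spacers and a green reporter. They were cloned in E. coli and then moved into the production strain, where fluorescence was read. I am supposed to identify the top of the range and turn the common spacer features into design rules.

What did these plasmids have to get through? They needed to allow colony growth in two hosts, and E. coli is likely to read those boxes very well. If excessive transcription eliminated most variants there, my common features could be ones that weaken promoters. My design rules would then point backwards.

Measuring more freezer stocks cannot reveal what never grew. A weaker ribosome binding site is no guarantee either, since the RNA still gets made.

So I need references that should clone easily: a library with 15 bp spacers and another with the random segment alone. I will assemble them alongside ours several times, holding DNA amounts and cell batches constant. At each host step, I will divide our colony yield by theirs and sequence several dozen clones per library. A yield gap exceeding replicate noise, or motifs enriched over the promoterless reference, would suggest filtering.

The evidence for such loss is narrow, and I cannot assume it extends to Corynebacterium. If everything matches, I will proceed normally. If not, our best part is only the strongest recoverable by this route.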